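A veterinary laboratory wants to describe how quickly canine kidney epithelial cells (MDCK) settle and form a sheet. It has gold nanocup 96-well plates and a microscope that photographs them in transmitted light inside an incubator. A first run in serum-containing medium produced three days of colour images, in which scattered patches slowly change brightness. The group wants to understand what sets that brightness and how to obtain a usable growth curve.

Light passing through nanocups responds to refractive index only very near the gold. Roughly, then, signal ∝ attached cell number × contact area per cell × closeness of contact. Rounded cells contribute little, even when alive.

Serum proteins on bare gold can leave the last two factors small. Positively charged polyethyleneimine (PEI) raises them by attracting cells and helping them spread. Incubate every well, blanks included, with 50 µL of sterile 100 µg/mL PEI for two hours at 37°C. Rinse twice with sterile water, because free polymer is toxic.

Seeding sets the first factor. Start with 20,000 cells in 100 µL, since half as many can give a sparse signal.

Film and medium also alter refractive index, so take the cell-free baseline after coating, in warm medium. Image every 15 minutes for 72 hours in the channel most responsive to sucrose standards, and calculate corrected intensity = pixel intensity − mean cell-free background.

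These amounts come from Caco-2 cells, and experience elsewhere is mixed. For MDCK, first compare against bare gold, titrate cell number, and find the lowest PEI concentration that saturates the signal with healthy cells.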